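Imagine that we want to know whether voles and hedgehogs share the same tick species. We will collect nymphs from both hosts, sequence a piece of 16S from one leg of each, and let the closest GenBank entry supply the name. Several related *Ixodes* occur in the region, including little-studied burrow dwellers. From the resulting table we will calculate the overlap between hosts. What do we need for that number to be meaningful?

We need the names to be right, because merging two ticks under one name can create overlap where none exists. And these names can merge. Give BLAST the 16S of *Ixodes acuminatus* and it finds a perfect match in a whole mitogenome called *I. ricinus*. The entry may contain an error, or the tick behind it may have had another species' mitochondria. Would stricter filtering help? No, you cannot ask for more than a hundred percent.

So ask first who could be on these animals, and search for each species' 16S, synonyms included. A burrow dweller missing from the database will never turn up in your results. Then take several independently identified sequences per species, add your nymphs and their best hits, and align just the piece you amplified. Build a maximum-likelihood tree and bootstrap it. Do nymph and hit both land with the species on the label? That particular mitogenome lands with *I. acuminatus*.

If either lands elsewhere, or a candidate species is missing, the name stays tentative while we examine the nymph and sequence COI. We will calculate host overlap once those names are resolved.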